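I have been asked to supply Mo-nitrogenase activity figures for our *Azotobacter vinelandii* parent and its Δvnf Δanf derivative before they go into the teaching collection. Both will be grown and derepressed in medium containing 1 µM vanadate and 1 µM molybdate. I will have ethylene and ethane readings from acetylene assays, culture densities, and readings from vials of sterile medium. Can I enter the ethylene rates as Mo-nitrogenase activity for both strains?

I should assign the ethylene to ordinary Mo-nitrogenase and calculate the rates in the usual way. That means subtracting the sterile-medium reading, converting peak area to amount with an ethylene standard, and dividing by incubation time and the quantity of cells.

Does the combination of vanadate and this mutant need more thought? It would after prolonged molybdenum starvation in depleted medium. There, the double deletion makes about as much ethylene and ethane as its parent, so I could neither assume it was inactive nor take ethane as proof of Vnf or Anf proteins.

My cultures, however, have 1 µM molybdate throughout. That represses the alternative systems in the parent and supplies NifDK with its normal metal in both strains. Having vanadate there as well does not change the reading. I expect similar, strong ethylene production from the two, with no detectable ethane.

Nothing here calls for stripping metals from the medium or adding starvation passages. I will run the assays as planned and enter both rates as Mo-nitrogenase activity.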